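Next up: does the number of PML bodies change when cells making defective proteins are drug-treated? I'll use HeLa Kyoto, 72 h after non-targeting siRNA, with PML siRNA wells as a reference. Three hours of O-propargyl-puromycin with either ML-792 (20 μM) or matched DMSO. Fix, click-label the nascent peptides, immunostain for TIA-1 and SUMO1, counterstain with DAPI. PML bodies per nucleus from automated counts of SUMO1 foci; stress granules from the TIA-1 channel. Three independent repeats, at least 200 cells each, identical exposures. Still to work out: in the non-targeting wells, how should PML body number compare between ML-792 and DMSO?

Suppose I get a clean, reproducible drop in PML bodies and it turns out to be wrong. The step I would go back to is treating a SUMO1 focus as a PML body. ML-792 inhibits the SUMO-activating enzyme, so new conjugation stops while SUMO proteases keep removing existing SUMO. The foci are bright largely because PML and its partners carry conjugated SUMO1, so the drug removes my marker.

Could enough remain to count? At 20 μM for three hours, that seems unlikely. The dose is far above what inhibition requires, and most conjugates turn over within that time. Some SUMO1 may linger, but many bodies should fall below a fixed detection threshold. Identical exposures would faithfully record that dimming as disappearance. My PML siRNA wells would look reassuring too, because they show that the foci depend on PML, without showing that PML bodies remain SUMO1-positive after treatment.

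Might the bodies really disappear as well? SUMOylation helps organise them and recruit partners, so their number and size could change. However, PML also assembles through its own oligomerisation domains, so PML structures can persist with little SUMO.

I therefore expect far fewer SUMO1 foci with ML-792 than with DMSO, while many PML bodies probably remain uncounted. This design cannot tell me the direction or size of any true change in their number. I will count bodies with an anti-PML antibody, validated in the PML siRNA wells, and use SUMO1 intensity within them to confirm that the drug worked.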